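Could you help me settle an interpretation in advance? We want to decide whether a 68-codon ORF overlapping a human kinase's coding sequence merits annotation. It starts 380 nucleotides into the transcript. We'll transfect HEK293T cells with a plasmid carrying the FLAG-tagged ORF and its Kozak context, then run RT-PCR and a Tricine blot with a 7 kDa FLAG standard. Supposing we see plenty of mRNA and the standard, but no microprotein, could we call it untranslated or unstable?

Most people would worry about losing so small a protein through the membrane, but a visible 7 kDa standard would answer that.

My concern is that you would be judging a natural sequence from a copy cut out of its surroundings. A signal can depend on material well outside its recognised motif, so silence in the copy may say little about the original. Your insert omits nearly 380 upstream nucleotides. If they help ribosomes use this start, you would underestimate translation and might reject a real protein.

So neither conclusion would follow yet. An internal small ORF given only its Kozak context can be scanned past and yield nothing detectable, while the native leader can help enough to outweigh its own upstream AUGs. The mechanism is unknown and the evidence comes from one gene, so yours needs testing.

Build two more plasmids, one with all the native sequence from the transcript's 5′ end, and one with that leader's upstream AUGs mutated. Keep the 3′ sequences identical, and compare protein and mRNA from all three in your cells. Stay with DNA transfection, since the leader's benefit can shrink with transfected mRNA and reverse in extracts. If a band appears, mutate the ORF's own start codon and check that it disappears before you annotate.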